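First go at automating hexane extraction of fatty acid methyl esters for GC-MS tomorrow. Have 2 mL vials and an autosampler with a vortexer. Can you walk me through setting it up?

Assuming methylation is finished, start with 500 µL of cooled reaction mixture containing your internal standard, such as C19:0 methyl ester. Have the robot add 300 µL of 0.9% NaCl and 500 µL of hexane, leaving room to mix. Use glass vials, ideally with plain PTFE discs, since vortexed hexane may leach siloxanes from pierced PTFE/silicone septa. Discs don't reseal and blunt needles can core them, so work promptly with a conical side-port needle.

Vortex for 60 seconds at about 1,500 rpm, then allow five minutes for separation. Transfer 200 µL of the upper layer to a vial with an insert and an ordinary septum, and inject 1 µL at 20:1 split initially.

Prewet the syringe with hexane and aspirate slowly, around 10 µL/s, rinsing between samples. Set the needle at least 3 mm above the interface using a dummy vial, since aqueous carryover damages the column. If emulsions persist, add salt or centrifuge. Run a blank and a FAME standard through everything first, checking for siloxanes and leaks.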